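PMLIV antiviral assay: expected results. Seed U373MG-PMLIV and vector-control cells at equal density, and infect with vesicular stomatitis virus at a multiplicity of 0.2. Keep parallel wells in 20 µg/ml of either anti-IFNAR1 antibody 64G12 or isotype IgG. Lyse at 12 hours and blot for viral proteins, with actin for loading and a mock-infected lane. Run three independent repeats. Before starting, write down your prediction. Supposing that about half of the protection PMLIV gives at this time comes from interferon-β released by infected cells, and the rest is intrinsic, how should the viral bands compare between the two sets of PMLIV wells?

At a multiplicity of 0.2, roughly 18% of cells are infected initially. Twelve hours allows further rounds of infection, so interferon-β released into the medium has time to reach uninfected neighbours, engage their receptors and reduce the viral protein that ends up in the lysate. Blocking IFNAR1 interrupts this route while leaving intrinsic restriction intact.

Incomplete blockade could make interferon-dependent protection look intrinsic, but most of the signalling would have to survive to erase the difference. The antibody 64G12 neutralises the human receptor, U373MG cells are human, and 20 µg/ml is roughly 130 nM, a large excess over receptor that remains present throughout. Some leakage might narrow the difference, but outright failure is unlikely.

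Viral protein could also leave in virions or detached cells. At 12 hours from this low input, such losses are unlikely to reverse the ranking, and actin would reveal substantial cell loss.

The viral bands should therefore be stronger in PMLIV wells given anti-IFNAR1 than in those given isotype IgG, yet still weaker than in the corresponding vector controls. Actin should be even and the mock lane free of viral bands. This is a partial restoration, and losing half the protection need not mean an exactly twofold change in intensity.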